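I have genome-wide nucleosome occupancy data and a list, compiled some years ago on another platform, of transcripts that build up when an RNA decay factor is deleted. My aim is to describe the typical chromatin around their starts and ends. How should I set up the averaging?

Begin by retesting whether each transcript builds up, because a few wrongly listed entries can give the average a feature that true members lack. Use replicated, strand-specific RNA-seq matching your strain and conditions, scaled per ten million mapped reads. Confirm entries where (mutant + 1)/(wild type + 1) stays at roughly two or above along the transcript. Then plot occupancy at both ends for the full list, the confirmed entries and the remainder separately. Base your description on the confirmed entries, and do not credit the class with features concentrated in the remainder.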